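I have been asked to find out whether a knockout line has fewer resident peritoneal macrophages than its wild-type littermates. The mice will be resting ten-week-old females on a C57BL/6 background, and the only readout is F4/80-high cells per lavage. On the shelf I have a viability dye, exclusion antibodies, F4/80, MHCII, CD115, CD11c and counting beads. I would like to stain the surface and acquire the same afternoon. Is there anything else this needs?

I would need intracellular RELMα if I were counting F4/80-low MHCII+ cells, because their CD115+ CD11c+ subset blends monocyte-derived macrophages with probable dendritic cells. My readout is F4/80-high residents, though. They are uniformly CD115+ CD11c− and sit outside that mixed gate, so there is nothing to split and no reason to permeabilize.

I will gate live single cells, remove T cells, B cells, neutrophils and eosinophils, and take the F4/80-high CD115+ population. The beads will give me cells per lavage for each genotype. The surface panel goes ahead as planned.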